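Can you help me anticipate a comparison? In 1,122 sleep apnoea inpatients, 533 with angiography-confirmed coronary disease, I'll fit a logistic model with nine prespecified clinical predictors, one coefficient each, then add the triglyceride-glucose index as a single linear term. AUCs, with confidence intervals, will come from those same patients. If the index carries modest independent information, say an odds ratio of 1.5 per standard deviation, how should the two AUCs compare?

Both AUCs come from the patients used for fitting, which flatters them, but you have over 50 events per coefficient and no variable selection. Optimism should be only about 0.01, nearly all shared by the two models. One extra linear term contributes roughly 0.001 or less by fitting noise, too little to change the comparison.

Expect the model with the index to have a slightly higher AUC, by roughly 0.01 to 0.025 if the baseline is 0.70 to 0.80, for example 0.75 rising to 0.77. Each confidence interval will span about ±0.03, so they will overlap substantially, even though a likelihood ratio test should clearly support adding the index.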